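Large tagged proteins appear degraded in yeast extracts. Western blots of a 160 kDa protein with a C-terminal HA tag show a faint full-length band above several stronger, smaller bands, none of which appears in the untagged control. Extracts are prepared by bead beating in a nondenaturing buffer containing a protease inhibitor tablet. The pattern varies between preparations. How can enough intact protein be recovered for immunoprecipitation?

The protein is most likely being cut after lysis by vacuolar proteases, given the variation between preparations. The most effective fix is a pep4Δ prb1Δ strain combined with faster, colder extraction, since inhibitor tablets alone often fall short in yeast.

To confirm this, split a culture and compare your usual extract with cells harvested directly into cold 20% TCA and bead beaten in it. A mostly full-length band in the TCA sample places the damage during extraction. Use a 6 to 7.5% gel and wet transfer overnight at 30 V in the cold, with 10% methanol and up to 0.05% SDS, because poor transfer of large proteins exaggerates the fragments.

For the IP, harvest at an OD600 of 0.5 to 0.8, before protease levels rise. Freeze the cells as droplets in liquid nitrogen and grind them frozen in a mill or mortar. Thaw the powder into cold 50 mM HEPES pH 7.5, 150 mM NaCl, 10% glycerol, 0.2% NP-40 and 2 mM EDTA. Supplement the tablet with 2 µg/ml pepstatin A, which many tablets lack, and 1 to 2 mM PMSF, added at the last moment because it decays in water. If you must bead beat, use four to six 30-second bursts with a minute or two on ice between them.

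Clear for 10 minutes at 4°C, bind to anti-HA magnetic beads for 45 to 60 minutes, wash quickly and heat immediately in sample buffer. Avoid overnight binding and refreezing the lysate. Blot the input, unbound fraction and eluate to locate any remaining loss.

If the TCA sample is equally fragmented, cleavage is probably happening in the cell. Use native expression if the protein is overproduced, or try an N-terminal tag. When binding partners and activity are unimportant, the dependable fallback is to heat a neutralized TCA pellet in 1% SDS, then dilute tenfold into buffer with 1% Triton X-100 for the IP.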